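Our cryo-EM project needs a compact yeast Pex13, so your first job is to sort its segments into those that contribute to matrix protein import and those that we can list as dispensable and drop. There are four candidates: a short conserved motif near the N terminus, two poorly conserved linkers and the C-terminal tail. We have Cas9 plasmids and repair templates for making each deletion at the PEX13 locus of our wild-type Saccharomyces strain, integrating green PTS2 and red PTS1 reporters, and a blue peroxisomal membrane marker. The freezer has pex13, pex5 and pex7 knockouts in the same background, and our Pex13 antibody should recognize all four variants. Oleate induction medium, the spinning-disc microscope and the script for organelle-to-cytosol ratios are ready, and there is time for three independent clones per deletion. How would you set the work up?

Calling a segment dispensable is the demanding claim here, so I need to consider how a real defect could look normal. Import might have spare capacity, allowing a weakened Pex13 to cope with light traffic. Which component might be in surplus, and could I take that surplus away? The receptors are reused, so spare copies could cover for a Pex13 that handles them badly, and knockouts would never show this. Reasoning cannot identify which receptor matters. There is experimental evidence in yeast, though not much of it, that wild type still imports with roughly tenfold less Pex7, and that a Pex13 deletion can look normal until Pex7 is that scarce.

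I will therefore make all four deletions and image three clones each beside wild type and the knockouts, blotting for Pex13. Every variant that looks normal will be retested beside wild type with a tetracycline riboswitch ahead of the PEX7 start codon, using 250 µM tetracycline during 16 hours of induction. I will confirm comparable depletion by blotting tagged Pex7, and ease the repression if wild-type import fails. If green import falls while red holds, that segment is needed when Pex7 is limiting and stays. Only those passing at both levels will be listed as dispensable.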